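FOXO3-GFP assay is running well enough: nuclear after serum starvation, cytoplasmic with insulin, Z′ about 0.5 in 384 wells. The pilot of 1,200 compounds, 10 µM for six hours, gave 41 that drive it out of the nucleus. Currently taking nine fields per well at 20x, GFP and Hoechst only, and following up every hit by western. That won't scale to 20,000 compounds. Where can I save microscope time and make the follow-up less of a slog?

Take fewer fields and replace most westerns with imaging, since your hit rate predicts nearly 700 hits.

1. Reanalyze the pilot using one, two and three fields. Keep the fewest that preserve Z′ and your hits, probably 200 to 300 cells.
2. Try 10x with 2×2 binning, where one field may suffice.
3. Flag toxic and fluorescent compounds using cell counts, nuclear morphology and total GFP intensity from existing images.
4. Retest in triplicate, then run dose responses at one and six hours. Early responses favor direct signaling effects.
5. Replace blots with 384-well immunofluorescence for phospho-AKT and endogenous FOXO3 in parental cells. Adding MK-2206 identifies AKT-dependent hits.
6. Counterscreen against NLS-GFP to catch leaky nuclei and general import defects.

Trial this on your 41 hits, then reserve westerns for the best of each chemical series.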